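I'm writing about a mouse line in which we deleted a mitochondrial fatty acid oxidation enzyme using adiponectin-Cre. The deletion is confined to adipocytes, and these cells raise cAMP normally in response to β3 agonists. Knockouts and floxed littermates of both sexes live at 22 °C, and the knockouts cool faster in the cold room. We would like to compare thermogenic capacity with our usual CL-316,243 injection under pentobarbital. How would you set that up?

Your usual assay suits this line. Anesthesia becomes misleading when one group has sympathetic impairment throughout the body, because those animals probably cannot sustain oxygen delivery while the drug depresses circulation and breathing. Your deletion is restricted to fat cells, which leaves that autonomic support in place. The normal cAMP response also shows that CL has a working receptor and Gs pathway to act on.

Weigh the mice and anesthetize them with your approved pentobarbital dose, alternating genotypes through the day. Obtain a steady baseline at 33 °C, give 1 mg/kg CL under the skin, and follow energy expenditure until it levels off. Take the mean over a shared plateau window and subtract each mouse's baseline. Analyze that rise with `induced EE ~ genotype * sex + body mass`, making the genotype comparison separately for males and females.

A smaller rise would indicate reduced thermogenic capacity. Since your Cre also acts in white fat, establish brown fat's part by measuring its respiration after collagenase digestion, along with depot weight, UCP1, and respiratory chain proteins.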